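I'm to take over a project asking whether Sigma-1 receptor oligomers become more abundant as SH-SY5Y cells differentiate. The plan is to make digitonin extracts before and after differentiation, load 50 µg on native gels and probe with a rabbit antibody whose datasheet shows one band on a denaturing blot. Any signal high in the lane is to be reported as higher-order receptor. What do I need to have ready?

Above all, I need receptor knockout cells. The datasheet tells me about denatured samples and cannot identify native bands. Native Sigma-1 receptor blots can carry a top region that mimics a large oligomer yet remains when the receptor is gone, which inflates the oligomer fraction. That is known for certain heavily loaded RIPA lysates and isn't established for my detergent, cells or antibody, so I should check. Simply cropping the top could throw away real complexes.

I'll run wild-type and knockout extracts together at 50 µg, from both differentiation states, with and without three hours of 2 µM BD-1047. Exposures must stay below saturation. Signal lost in the knockout counts, and unchanged signal doesn't. Partial loss means a mixture, in which case I'll load less or switch antibody.

If I can't obtain the knockout, I'll look for the antagonist's shift from lower to middle and use only those two regions as provisional protomer and oligomer.

Once the regions are assigned, I'll divide oligomer signal by oligomer plus protomer signal within each lane and compare the two states.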